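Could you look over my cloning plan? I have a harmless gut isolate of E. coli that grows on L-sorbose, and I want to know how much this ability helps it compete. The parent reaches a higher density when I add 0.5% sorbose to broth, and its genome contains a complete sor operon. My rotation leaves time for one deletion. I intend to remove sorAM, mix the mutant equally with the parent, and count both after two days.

Your target, sorAM, encodes the membrane components of a phosphotransferase transporter, so every sorbose enzyme would remain. These transporters overlap in specificity, and a sorAM mutant can keep growing on sorbose, probably by using another one. Your competition could then end in a tie even if the pathway is valuable.

Spend your deletion on sorE, removing it in frame. It encodes sorbose-1-phosphate reductase, which is needed whichever phosphotransferase system delivers the sugar. Support for this choice is narrow, so test washed cells on sorbose alone for 72 hours, with parent and no-carbon controls. Confirm normal glucose growth and rescue by complementation.

Next, measure sorbose sensitivity separately, because trapped sugar phosphate may harm the mutant. Divide the area under its broth growth curve with sorbose by the area without. If this ratio falls below one by more than replicate variation, seek a lower concentration that still benefits the parent.

Finally, compete the strains with and without sorbose. If inhibition persists, report the disadvantage as lost nutrition and sugar sensitivity combined.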